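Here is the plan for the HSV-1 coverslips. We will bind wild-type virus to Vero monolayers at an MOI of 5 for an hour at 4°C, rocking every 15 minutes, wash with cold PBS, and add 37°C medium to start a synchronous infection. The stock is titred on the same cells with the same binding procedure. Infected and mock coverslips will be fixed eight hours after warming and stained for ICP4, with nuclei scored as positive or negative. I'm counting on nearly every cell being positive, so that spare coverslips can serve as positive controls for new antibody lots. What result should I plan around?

At an MOI of 5, the Poisson chance of a cell receiving no infectious unit is about 0.7 percent. Cold binding followed by a wash could make the effective dose much lower than the nominal one, but you titred on the same cells with the same procedure, so that loss is already counted. Rocking should keep coverage reasonably even.

Next I wonder what the infected cells will have done by eight hours. ICP4 is an immediate early protein, but it persists and accumulates in nuclear replication compartments, so the pattern may vary from diffuse to globular without changing a positive score. Some may appear in the cytoplasm, though I wouldn't expect the nuclei to empty. Could the first cells infected protect their neighbours? Entry is synchronized, and Vero cells cannot make type I interferon, so that is very unlikely. Progeny virus arrives too late to matter much and could only add positives. Rounding may have started, but substantial detachment usually comes later.

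The cells can also act on your antibodies, because the viral gE and gI proteins form an Fc receptor. It binds human and rabbit IgG well and mouse IgG poorly, and mock coverslips wouldn't reveal it. That could make a bad antibody lot look good if you scored total brightness. However, this staining is cytoplasmic and at the cell surface, whereas you are scoring nuclei, so it shouldn't pass for ICP4.

I'm confident that you can go ahead as written. Plan around roughly 95 to 99 percent positive nuclei, with an occasional negative cell and negative mocks. The spare coverslips should make good positive controls for new ICP4 antibody lots.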